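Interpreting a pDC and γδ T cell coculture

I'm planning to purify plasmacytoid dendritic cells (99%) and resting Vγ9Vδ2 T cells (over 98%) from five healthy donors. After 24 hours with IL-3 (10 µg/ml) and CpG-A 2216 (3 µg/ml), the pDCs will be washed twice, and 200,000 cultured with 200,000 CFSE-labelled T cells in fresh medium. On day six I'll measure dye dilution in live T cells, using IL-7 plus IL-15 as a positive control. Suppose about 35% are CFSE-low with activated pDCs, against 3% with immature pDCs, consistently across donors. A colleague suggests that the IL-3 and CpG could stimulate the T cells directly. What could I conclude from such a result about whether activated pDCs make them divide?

Your colleague's idea requires both enough carryover and T cells able to respond. Two washes should dilute free reagent by roughly a thousandfold or more. Your IL-3 concentration is unusually high (check whether you meant 10 ng/ml), so nanograms per millilitre could remain, along with some cell-bound CpG. However, resting Vγ9Vδ2 cells have little IL-3 receptor or TLR9, and neither reagent is a meaningful mitogen for them alone. Residues are very unlikely to turn 3% into 35%. T cells cultured in the final wash would show this cheaply.

The readout itself registers only reduced fluorescence per cell, so I also considered unlabelled pDCs, which survive better after activation. If no T cells divided, you would see one bright T cell peak and a separate pDC population near autofluorescence, whereas division gives successive halvings. Since you are measuring within live T cells, a CD3 and Vδ2 singlet gate takes care of this, and also excludes the few contaminating lymphocytes.

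You could therefore conclude that pDCs activated with IL-3 and CpG-A induce resting Vγ9Vδ2 cells to divide under these conditions, while immature pDCs do little. The result would not tell you whether this works through contact or secreted factors, or how much better pDC survival contributes. Report the 35% as the share of live T cells on day six that are products of division, since the fraction of starting cells that responded will probably be smaller.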